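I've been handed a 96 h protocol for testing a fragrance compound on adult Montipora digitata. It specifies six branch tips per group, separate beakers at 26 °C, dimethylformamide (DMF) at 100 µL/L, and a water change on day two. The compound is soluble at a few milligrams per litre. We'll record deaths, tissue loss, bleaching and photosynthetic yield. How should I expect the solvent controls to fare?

Everything on that score sheet is a specific downstream outcome. For an insult to show up, it has to be followed by the right chain of events, and insults that lead elsewhere get entered as zero. Kidney chips have this weakness: cells can die without releasing extra injury marker, possibly because release needs a separate shedding step.

So I need two predictions, one for the sheet and one for the animals. The sheet should look clean, since DMF has no detectable effect on these four measures even at 1,500 µL/L. That would invite me to call the carrier harmless. Yet at our dose, and below it, this species can push out its mesenterial filaments, the threads it digests with. I should expect that in a good share of the fragments, although the evidence is limited and the cause unknown.

I'll propose dropping the DMF. We can stir excess compound in seawater, in closed glass, for at least 48 h at 26 °C, wait an hour, and dilute the central 80%, checking concentrations before and after each renewal. If that won't work, I'll bring DMF down to about 6 µL/L in every treatment and add filament ejection to the sheet, scored under a stereomicroscope in both solvent and seawater controls.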